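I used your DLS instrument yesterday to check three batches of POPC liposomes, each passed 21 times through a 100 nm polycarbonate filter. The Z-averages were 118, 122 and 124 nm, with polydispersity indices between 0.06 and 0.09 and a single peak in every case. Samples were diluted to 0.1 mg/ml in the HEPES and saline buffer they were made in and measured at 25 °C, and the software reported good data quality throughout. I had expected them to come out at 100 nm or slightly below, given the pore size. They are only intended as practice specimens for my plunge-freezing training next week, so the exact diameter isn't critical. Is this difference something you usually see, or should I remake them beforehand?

Those numbers are entirely normal, and there's no need to remake anything. POPC extruded through a 100 nm filter commonly reads about 110 to 130 nm by DLS, and three closely matching batches with polydispersity below 0.1 show that your extrusion is working well.

Vesicles deform as they squeeze through the pores, so they can emerge slightly larger than the nominal size. The Z-average is also weighted by scattering intensity, which favours the larger ones. Expect them to look somewhat smaller in cryo-EM, with the occasional vesicle nested inside another.

Keep them sealed at 4 °C in the dark, without freezing, and they'll be fine next week. Bring the undiluted stocks to the training, because 0.1 mg/ml will leave most holes empty, and about 2 to 5 mg/ml is a better starting point. Liposomes tend to stick to the carbon, so if the holes still look sparse, apply sample, blot it briefly and apply again before the final blot and plunge.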